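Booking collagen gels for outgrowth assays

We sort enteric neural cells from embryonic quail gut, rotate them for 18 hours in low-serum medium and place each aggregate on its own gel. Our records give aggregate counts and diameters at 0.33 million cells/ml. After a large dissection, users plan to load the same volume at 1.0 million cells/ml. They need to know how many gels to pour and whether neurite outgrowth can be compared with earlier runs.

1. Plan for smaller aggregates, and more than three times as many. Size holds roughly steady up to about 0.5 million cells/ml but falls in denser suspensions, so simply tripling the gels will probably leave you short.

2. Multiply your usual count by 3 × (new/old fraction of cells incorporated) × (old/new mean cubed diameter). This works because the cells barely divide, provided they pack alike. If diameters fell by a fifth with incorporation unchanged, you would need about six times the gels.

3. Pilot both densities before pouring, because the evidence comes from one laboratory and the rise in number is unquantified. Measure at least 50 aggregates from each at 20×, and tile whole samples for counts. Record tiny or loose clusters separately, since discarding them hides shrinkage.

4. To compare outgrowth with earlier runs, divide the recovered cells among extra tubes at 0.33 million cells/ml instead. Smaller aggregates bring fewer cells to each gel, which could pass for weaker outgrowth. Keep rotation, timing and sort gates unchanged, as these also affect size.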